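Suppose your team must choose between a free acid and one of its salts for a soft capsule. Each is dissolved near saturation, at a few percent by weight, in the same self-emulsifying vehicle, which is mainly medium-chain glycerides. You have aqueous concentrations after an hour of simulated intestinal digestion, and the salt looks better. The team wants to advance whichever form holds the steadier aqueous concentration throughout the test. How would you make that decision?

Notice that these are almost saturated medium-chain systems, measured only after they have had an hour to recover. Such systems can start with nearly all their drug in the supernatant, carried in fine droplets. Add enzyme, and within minutes much of it can sink into dense oil and precipitate. A salt may then return almost completely, so a good endpoint can conceal a large swing.

To judge steadiness, sample each form just before adding enzyme and about 5 minutes afterwards. Inhibit lipase straight away, centrifuge identically, and keep the oil above the pellet out of your pipette. Assay unspun samples too, and calculate 100 × aqueous concentration / total concentration, allowing for dilution. Compare the falls from high to low, and compare absolute concentrations as well, because the loadings may differ.

We know this pattern from only one acid and its salts, so locate each minimum with a pilot spanning the hour. At salt loadings around 10% or more, oil may separate even before digestion. And remember that steadier aqueous levels do not guarantee better absorption.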